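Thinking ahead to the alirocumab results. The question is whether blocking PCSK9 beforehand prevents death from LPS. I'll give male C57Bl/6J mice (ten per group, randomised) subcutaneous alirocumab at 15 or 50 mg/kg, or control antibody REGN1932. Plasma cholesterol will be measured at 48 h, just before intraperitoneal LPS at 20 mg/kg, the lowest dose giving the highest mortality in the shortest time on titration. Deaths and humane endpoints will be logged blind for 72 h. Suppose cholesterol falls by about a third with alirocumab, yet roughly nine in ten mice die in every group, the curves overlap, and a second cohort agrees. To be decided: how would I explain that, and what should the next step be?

Consider what the mouse goes through. Over 48 hours, alirocumab is absorbed and binds PCSK9, and hepatocytes retain more LDL receptors. The cholesterol fall shows that this has happened just before challenge, and the antibody should persist through the critical period, particularly at 50 mg/kg. Within minutes of injection, LPS reaches peritoneal macrophages and begins entering the blood. TNF peaks at around one to two hours, followed by hypothermia, vascular leak and organ failure. Extra hepatic uptake of lipoprotein-bound LPS has to compete with that rapid triggering.

Could the challenge simply overwhelm a real benefit? It would if 20 mg/kg lay far up the plateau, but you chose the lowest dose giving the maximal effect, and some mice survive. Near that shoulder, a substantial cut in effective exposure, roughly a halving, should delay deaths or add survivors. Overlapping curves at two antibody doses in two cohorts argue against that. A small benefit could be hidden, but there is no positive reason to expect one to emerge at a lower dose.

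The mouse also carries most of its cholesterol in HDL, so a fall of a third probably removes some of the particles that neutralise LPS. This could offset faster clearance, but it would be part of the drug's real effect in this animal.

I would read this as a true negative: alirocumab engaged its target but did not prevent death from LPS, most likely because LDL receptor-mediated clearance does not limit the lethal response. Report it for this model and challenge dose, without extending it to live infection or human sepsis. I would not repeat the lethal experiment. If you need a broader claim, run one sublethal challenge measuring plasma LPS, early cytokines and temperature. I would expect little difference, and would return to survival studies only if those measures clearly improved.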